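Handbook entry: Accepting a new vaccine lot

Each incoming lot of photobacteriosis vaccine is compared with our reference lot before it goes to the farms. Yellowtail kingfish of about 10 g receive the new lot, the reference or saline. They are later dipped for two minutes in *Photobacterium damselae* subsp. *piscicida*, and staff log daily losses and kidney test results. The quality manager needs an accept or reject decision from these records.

A lot can be judged only if enough saline fish succumb. Brief dips cause sparse, irregular losses in undamaged kingfish, and stronger suspensions are unlikely to help, because entry through the skin seems to be the limiting step.

1. Obtain approval to anesthetize each fish and nick its tail once, by 1–2 mm, immediately before dipping. This uniform entry site is what makes mortality respond to concentration.
2. Three weeks ahead, test tenfold steps from 10⁴ to 10⁷ CFU/mL, using about 20 nicked, unvaccinated fish per step in two tanks. Add undamaged fish, since support for nicking is slim. Select the concentration killing 60–80%.
3. Nick and dip all groups blind to prevent handling bias, and confirm the dose by plating.
4. Mark the groups and mix them evenly, so that no lot benefits from a better tank. Spread to uninjured tankmates is rare. Check spread to wounded fish with nicked, sterile-dipped controls in shared and separate water.
5. Compare lots using 100 × (1 − vaccinated mortality/saline mortality), which here may overlook skin protection. If few saline fish die, declare the test inconclusive, because it cannot distinguish good lots from bad.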